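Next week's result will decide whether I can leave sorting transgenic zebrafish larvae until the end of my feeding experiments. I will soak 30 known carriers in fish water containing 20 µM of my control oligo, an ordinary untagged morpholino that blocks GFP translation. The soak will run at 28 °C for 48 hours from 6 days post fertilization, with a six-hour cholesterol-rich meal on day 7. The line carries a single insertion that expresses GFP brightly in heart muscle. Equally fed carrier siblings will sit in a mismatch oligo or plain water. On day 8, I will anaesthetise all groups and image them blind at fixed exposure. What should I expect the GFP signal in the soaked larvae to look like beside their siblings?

For the heart to dim, the morpholino must first reach the cytoplasm of its muscle cells. An untagged morpholino is an uncharged, water-soluble molecule of roughly 8 kDa, far too large and polar to diffuse through membranes. That is why it is normally injected into the very early embryo. By day 6 the skin is a tight barrier, and although 20 µM would be ample inside a cell, a bath concentration supplies no way in.

Feeding makes me pause, because these larvae swallow water and their intestinal cells take up large molecules by endocytosis. Most of that cargo ends up in lysosomes, however. To affect GFP, the oligo would have to cross the gut wall, circulate, enter heart cells and escape their endosomes, with heavy losses at each step. A cholesterol-rich meal stimulates lipid absorption, but a polar oligo with no lipid anchor has little reason to travel in lipoproteins. I see no useful delivery route there.

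Suppose a little did arrive. Blocking translation leaves existing protein untouched, and ordinary GFP has a half-life of about a day or longer. Even an immediate, complete block would leave around a quarter or more of a bright signal after 48 hours, and the slight block plausible here would leave nearly all of it.

Could something else make the groups look different? Heart position, beating and larval size will add scatter, but a single insertion limits copy-number variation. With equally fed siblings, thirty soaked carriers and blind imaging at fixed exposure, I would not expect that scatter to favour one group.

I expect, with high confidence, that the soaked larvae will have bright green hearts indistinguishable from those of their mismatch and plain-water siblings. That would reflect a lack of delivery to the heart and would say nothing against the oligo's activity when injected. Go ahead as planned, and you should be able to leave sorting until the end.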